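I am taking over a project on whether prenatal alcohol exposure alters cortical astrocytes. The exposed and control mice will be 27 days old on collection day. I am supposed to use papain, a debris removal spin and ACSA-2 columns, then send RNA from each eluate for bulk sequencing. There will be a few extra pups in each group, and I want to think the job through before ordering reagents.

At 27 days, these cortices are actively myelinating. ACSA-2 eluates at that stage can be about a third O4-positive, though the number is shaky and may not fit our line. If exposure shifts that oligodendroglial share, I could mistake the shift for an astrocyte response.

Anti-O4 beads used beforehand take out most of the signal, although I would still distrust myelin hits. The extra pups will go to a pilot, with both groups stained for O4 on live, nucleated singlets. If I find many, or a group difference, every sample gets depleted before ACSA-2 selection.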